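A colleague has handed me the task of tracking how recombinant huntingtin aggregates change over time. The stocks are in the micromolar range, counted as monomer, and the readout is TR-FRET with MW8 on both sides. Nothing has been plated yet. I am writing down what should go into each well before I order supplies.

I should load several hundred nanomolar, starting near 500 nM final. Dropping to low nanomolar for fear of a hook would probably give me only background, since the useful range begins around 40 nM and extends about two logs. MW8 reaches picomolar levels only in the washed electrochemiluminescence assay. For the antibodies, I multiply 1 ng terbium conjugate and 10 ng d2 conjugate by my well volume divided by 6 µl. These limits are provisional, so a twofold dilution series will confirm my choice before I commit samples.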